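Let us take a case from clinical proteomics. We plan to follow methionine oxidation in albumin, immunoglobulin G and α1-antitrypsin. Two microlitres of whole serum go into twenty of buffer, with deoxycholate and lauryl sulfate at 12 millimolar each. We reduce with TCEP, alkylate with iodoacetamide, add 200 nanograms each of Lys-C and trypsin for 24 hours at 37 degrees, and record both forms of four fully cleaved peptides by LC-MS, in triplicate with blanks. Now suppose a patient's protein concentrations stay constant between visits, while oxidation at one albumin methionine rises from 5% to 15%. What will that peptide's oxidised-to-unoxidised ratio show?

Let's start with the arithmetic. We divide oxidised by unoxidised, so the first visit gives 5/95, or 0.053, and the second gives 15/85, or 0.176.

Now, will we digest everything? We have roughly 140 micrograms of protein, so each enzyme is at about 1:700, working against detergent and serum inhibitors. Some methionine may well stay in longer fragments. But if we release half of each form, the half cancels. Even if sulfoxide beside a cleavage site changes its recovery, we multiply both visits' ratios by the same factor, and the fold change survives. The same goes for unequal ionisation. To mislead us, that relative recovery would have to shift substantially between visits, which is unlikely with constant protein concentrations and the same digestion.

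Could we add oxidation overnight? A little, yes. If we oxidised 1% of the remaining methionine, we would read about 0.063 and 0.188, which is still a threefold rise.

So we expect the ratio to rise about threefold, ideally from 0.053 to 0.176, or 3.35-fold. The absolute values may be offset by recovery and signal response, and background oxidation may trim the fold change, but the increase should show clearly.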